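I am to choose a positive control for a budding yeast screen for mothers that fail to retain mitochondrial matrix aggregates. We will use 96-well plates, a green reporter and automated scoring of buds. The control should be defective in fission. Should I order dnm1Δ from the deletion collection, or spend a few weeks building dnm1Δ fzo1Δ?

The control must fail at an endpoint, and I'd be removing only one means of reaching it. If another takes over, the endpoint holds. Golgi export behaves this way: without the sorting factor AP-1, cargo can leave at normal speed through microtubule-dependent tubules, and the defect emerges when those are blocked too.

What could take over here? In dnm1Δ, fusion carries on and produces nets, where aggregates are known to gather. Retention can even beat wild type's. My positive control could score as negative, and I'd blame a sound assay.

So I'll build dnm1Δ fzo1Δ, which cannot fuse and keeps its tubules, leaving no nets to hide the defect. DNM1 goes first, to avoid fragmentation and mitochondrial DNA loss, and the reporter goes last. I'll make dnm1Δ mgm1Δ alongside it to probe residual clustering through the matrix, expecting the strongest inheritance there. Before screening, I'll confirm tubular shape and score 150–300 cells per strain against wild type to learn my assay's range.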